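An analytical chemist would naturally assume that lead caught on beads bearing lead-recognising DNA has been recognised. In dilute buffer, though, beads with unrelated DNA catch it too. The DNA backbone and the support offer binding sites of their own, so good recovery exaggerates selectivity.

Marine microbiologists meet something similar when they tag active cells with fluorescent dye. Setting the cells in agarose first brightens the background and hides faint ones, possibly because the gel keeps some dye. In both cases, a material included for support intrudes on the result.

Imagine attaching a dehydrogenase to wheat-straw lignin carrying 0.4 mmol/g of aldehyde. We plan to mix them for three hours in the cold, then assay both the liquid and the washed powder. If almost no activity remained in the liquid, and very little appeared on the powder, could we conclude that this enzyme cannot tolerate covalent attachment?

That inference treats everything between the attachment points as empty space. But an extensive surface can hold molecules through many slight attractions acting together. Lignin binds protein unaided, much as the beads bind lead, so an emptied liquid does not prove that any covalent bonds formed. And as with the hidden cells, low activity could be the support's doing. We might abandon a usable enzyme.

On lignin, fewer aldehydes can mean far less recovered activity. The probable reason is that touching the bare, water-repelling backbone injures the enzyme more than extra bonds do, although the evidence is thin. Before concluding anything, destroy the aldehydes on some powder with sodium borohydride and then add enzyme. Substantial binding would demonstrate adsorption. Next, repeat the coupling at about 1.5 mmol/g, keeping time and protein loading equal, and compare activity per gram of washed solid.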